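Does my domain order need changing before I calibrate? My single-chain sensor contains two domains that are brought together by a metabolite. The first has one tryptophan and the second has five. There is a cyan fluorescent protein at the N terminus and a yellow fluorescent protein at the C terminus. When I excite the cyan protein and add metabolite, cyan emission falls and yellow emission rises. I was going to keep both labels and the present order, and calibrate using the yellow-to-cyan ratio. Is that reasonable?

Yes, go ahead. Tryptophan counts guide domain order when the signal comes from a small, exposed dye being quenched by contact with tryptophans and then released on binding. In those sensors, you would start with one N-terminal dye beside the richer domain, since a second dye can add quenching that binding fails to relieve.

Your labels are fluorescent proteins, whose chromophores sit inside protective barrels where the binding domains' tryptophans cannot touch them. The opposing changes in cyan and yellow emission are what you expect from FRET. That readout depends on the distance and orientation between donor and acceptor, and it needs both labels.

Keep the construct and calibrate in the ordinary way. Hold the sensor concentration fixed, titrate metabolite from zero to saturation, and include a solvent control. Subtract the buffer background from each channel, divide yellow by cyan, and fit the ratio against concentration with a four-parameter logistic curve. Match the pH and salt to your samples, because yellow fluorescent proteins can be sensitive to both.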